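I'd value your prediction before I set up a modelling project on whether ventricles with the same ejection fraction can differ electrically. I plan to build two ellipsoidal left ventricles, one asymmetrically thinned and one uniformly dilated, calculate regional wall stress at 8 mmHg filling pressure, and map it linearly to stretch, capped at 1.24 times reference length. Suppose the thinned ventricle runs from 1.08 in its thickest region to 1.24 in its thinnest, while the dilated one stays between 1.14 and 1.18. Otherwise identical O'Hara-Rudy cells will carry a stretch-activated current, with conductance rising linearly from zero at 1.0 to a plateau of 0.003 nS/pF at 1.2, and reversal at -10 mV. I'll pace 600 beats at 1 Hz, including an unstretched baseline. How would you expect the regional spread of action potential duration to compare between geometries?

Let's first convert stretch into what the cells actually see. In the thinned ventricle, 1.08 gives 0.0012 nS/pF, and everything from 1.20 upwards gives 0.003, so the range is 0.0018. In the dilated ventricle, 1.14 to 1.18 gives 0.0021 to 0.0027, a range of 0.0006. The plateau has therefore trimmed a fourfold difference in stretch range to a threefold difference in conductance range.

Now we might worry that the maximum conductance is poorly known. Does that error really cancel? It multiplies every region in both ventricles by the same factor, so the threefold ratio survives exactly in conductance, and approximately in duration as long as the response is smooth. Our largest current is roughly 0.1 pA/pF outward on the plateau and 0.23 pA/pF inward at rest. That should perturb the action potential modestly, without ectopic firing or failed repolarization. Halving or doubling it would change the milliseconds considerably, but should leave the order intact.

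What else differs between the ventricles? They sample different parts of the response curve, and because the current changes sign at -10 mV, its shortening and lengthening effects need not add up linearly. However, the dilated conductance interval sits entirely inside the thinned one. For any monotonic response, the thinned ventricle must have the larger range, and only strong curvature would bring the two close. That is unlikely with so small a current. Cell type, starting state and pacing are shared, so they add little to the comparison.

We should expect the asymmetrically thinned ventricle to show roughly three times the maximum-to-minimum spread in action potential duration. As a rough estimate, that means several milliseconds against one to a few, with zero spread in the unstretched baseline. Regions at or above 1.20 will be electrically identical. The ordering is robust, while the absolute spread depends on the conductance we chose.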